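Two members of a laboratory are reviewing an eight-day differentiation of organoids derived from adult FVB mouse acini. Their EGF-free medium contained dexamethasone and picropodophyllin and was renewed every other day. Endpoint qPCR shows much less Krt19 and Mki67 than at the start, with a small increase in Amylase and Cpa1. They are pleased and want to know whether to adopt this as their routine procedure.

Such profiles arise because losing ductal character and gaining enzyme expression are separable events. The two drugs set redifferentiation in motion, and Krt19 and Mki67 decline under short or prolonged treatment. The large enzyme increase comes later, after drug removal. Past day 4, dexamethasone holds down Amylase and Cpa1, and picropodophyllin holds down Amylase at least. The mechanism is unknown, but the outcome is a culture that appears successful while falling short of its capacity.

Before adopting the procedure, split an early-passage culture three ways. Leave one portion in base medium and treat another throughout. Give the third 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2, followed by total medium replacement without them on days 4 and 6. Measure transcripts at the start, at the switch and on day 8.

Adopt the schedule giving the highest final Amylase and Cpa1, which should be the short exposure. Because the supporting evidence is narrow, repeat with separate mice. Even the better schedule will restore only part of native expression.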